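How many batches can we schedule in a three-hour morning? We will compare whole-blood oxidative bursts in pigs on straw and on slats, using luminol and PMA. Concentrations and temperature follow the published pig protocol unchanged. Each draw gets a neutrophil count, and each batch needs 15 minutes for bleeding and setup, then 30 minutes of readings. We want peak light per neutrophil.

**Best answer:** Many would worry that housing changes cell numbers, but your counts let you correct for that.

Your timetable also depends on a fixed stopping point, which can make slow responders look weak by cutting them off. Microbes fed carbon-13-labelled hexadecane, for example, can be weeks from finishing on the harvest date that suits unlabelled cultures. In this assay, horse blood at 0.9 µM PMA and 37.5 °C peaks around 50–60 minutes and needs at least 90 minutes of recording.

That trouble requires a subject slower than the one the window was built for. You are running pigs under the pig protocol, where the peak comes at 10–15 minutes, comfortably inside your recording. Keep the 30 minutes and schedule four 45-minute batches. Put both housing groups in each, and divide every reading by its neutrophil count as planned.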